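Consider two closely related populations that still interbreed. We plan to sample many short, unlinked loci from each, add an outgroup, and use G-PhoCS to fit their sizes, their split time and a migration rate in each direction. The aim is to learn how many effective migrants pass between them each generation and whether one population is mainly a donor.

Begin with what the sequences record. Each locus has a genealogy shaped by population size and migration, visible only through mutations. The model therefore estimates θ(B) = 4N(B)μ and M(A to B) = m / μ. Here N(B) is B's effective size, μ is the mutation rate per generation, and m is the fraction of B arriving from A each generation.

The mutation rate drops out of their product:

Nm(A to B) = M(A to B) × θ(B) / 4.

Swapping the letters gives the opposite flow.

Next, consider where the estimates come from. A run explores genealogies and parameters by a random walk, and reading its posterior assumes that another walk would give the same answer. For Heliconius pairs and simulated populations, with 200,000 iterations after 50,000 of burn-in and a diffuse gamma migration prior, that assumption fails above an Nm of roughly 1. Both amount and direction differ among runs. Nearly complete mixing may leave too little signal, although the prior or run length could be the cause instead.

The procedure follows, and it is also the starting check for other organisms or settings.

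1. Because one run cannot reveal disagreement, perform three with different seeds.

2. Because pooling conceals differences, convert each separately and compare both directions. This is the essential step.

3. Where estimates agree below about 1, give directions and credible intervals normally.

4. Because runs can agree and still be wrong, test any direction claimed above that level on simulations matched to your data and settings. One-way migration must be recovered, and symmetric migration must stay symmetric.

5. Because high exchange can be established without knowing its direction, support it with near-zero FST, f4 tests, ancestry tracts or site-frequency-spectrum models.

For a pair above about 1 that fails step 2 or step 4, report Nm > 1 and state that the precise quantity and direction remain unresolved.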